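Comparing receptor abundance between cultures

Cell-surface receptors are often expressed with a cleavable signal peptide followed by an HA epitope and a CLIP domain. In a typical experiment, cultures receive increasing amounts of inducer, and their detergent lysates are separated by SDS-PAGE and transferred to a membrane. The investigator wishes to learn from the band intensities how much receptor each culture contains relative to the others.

The membrane should be probed with anti-SNAP/CLIP. Although anti-HA seems natural, it can fail to recognize the predominant, mature N-glycosylated receptor even on a denaturing blot, while still showing an inducible immature band.

Identify receptor bands by their absence from parental cells. Then identify the mature form by including about 6 µM tunicamycin throughout induction, which replaces it with a faster band. Add the background-subtracted mature and immature signals and divide by the loading signal. How widely anti-HA fails is unknown, so accept it only where both antibodies give the same pattern on identical lysates.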